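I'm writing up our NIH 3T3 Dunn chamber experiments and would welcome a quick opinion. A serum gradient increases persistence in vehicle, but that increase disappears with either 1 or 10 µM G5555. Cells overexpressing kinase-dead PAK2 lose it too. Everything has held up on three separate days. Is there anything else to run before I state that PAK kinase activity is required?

Yes, test whether the defect survives PI3K inhibition. Both drug and mutant supply inactive PAK, which may recruit partners and push PI3K hard enough to mask your gradient.

Not every lab sees this, so first look for raised phospho-AKT, cortactin rings or altered spreading. Then repeat your gradient and no-gradient chambers with vehicle, G5555, 10 µM LY294002 and both, dosing an hour ahead. Confirm that both drugs work and that LY294002 alone spares the persistence increase.

If co-treatment restores that increase, drop "required". If it stays below LY294002 alone, your claim gains support.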